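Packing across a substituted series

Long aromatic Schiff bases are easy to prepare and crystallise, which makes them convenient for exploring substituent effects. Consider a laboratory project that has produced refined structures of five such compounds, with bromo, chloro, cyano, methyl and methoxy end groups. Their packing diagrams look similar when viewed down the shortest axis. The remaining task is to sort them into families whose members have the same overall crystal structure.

Membership of a family requires two pieces of evidence for each pair.

The first is an XPac 3-D construct, or shared periodic arrangement, that accounts for all the molecules. Choose equivalent core atoms, begin with the standard tolerances, and inspect what was matched. The program can find three-dimensional repetition among alternate molecules alone, and a small dissimilarity index says nothing about the rest.

The second is a complete Mercury overlay of 20 to 30 molecules, with the upper figure preferred for these long compounds. Enable molecular differences and begin with tolerances of 20% for distances and 20° for angles. The customary 15 molecules may be confined to a double layer, concealing a change in stacking. No cluster size is guaranteed to suffice, so look at the overlay and expand it until it crosses that boundary.

Pairs meeting both conditions are isostructural. Quote the number overlaid with the root-mean-square deviation, and check the cells in a common setting for doubled axes. For other pairs, identify any common layer or subset and explain where the packing diverges.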